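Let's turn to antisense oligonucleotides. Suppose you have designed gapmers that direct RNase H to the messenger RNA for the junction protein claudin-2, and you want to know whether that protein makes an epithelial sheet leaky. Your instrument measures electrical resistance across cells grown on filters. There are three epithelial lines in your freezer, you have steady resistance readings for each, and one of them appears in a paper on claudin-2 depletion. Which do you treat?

Most people would pick the published line. Yet depletion can be reported for a barely present message, because relative qPCR calls any control one hundred percent. Your gapmer needs something to destroy. So look up all three lines in the untreated controls of several unrelated RNA-seq studies. Work out claudin-2 reads per million protein-coding reads, and check that TBP, a modest housekeeper, registers well. Repeated values below one suggest silence, although that is a rule of thumb. Choose a line comfortably above it, and treat only after verifying expression in your own filter-grown cells.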